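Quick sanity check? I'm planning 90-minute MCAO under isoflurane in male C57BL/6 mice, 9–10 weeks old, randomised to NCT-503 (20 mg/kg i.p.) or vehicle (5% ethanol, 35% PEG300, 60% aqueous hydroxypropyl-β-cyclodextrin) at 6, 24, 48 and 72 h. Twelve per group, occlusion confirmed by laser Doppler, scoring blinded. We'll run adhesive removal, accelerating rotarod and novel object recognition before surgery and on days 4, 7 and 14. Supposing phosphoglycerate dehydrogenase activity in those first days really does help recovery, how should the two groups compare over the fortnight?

Your day 4 tests fall only a day after the last injection, so I wondered whether lingering sedation could pass for poor recovery. That's unlikely, because NCT-503's half-life in mice is roughly a few hours, the ethanol will be long gone, and both groups get the same vehicle.

Since NCT-503 inhibits phosphoglycerate dehydrogenase, the treated mice should recover less well. The groups should match at baseline and both be impaired on day 4, perhaps already with a gap. Vehicle mice should then improve more through days 7 and 14, while treated mice take longer to notice and remove the tape, fall off the rotarod sooner and show less preference for the novel object.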